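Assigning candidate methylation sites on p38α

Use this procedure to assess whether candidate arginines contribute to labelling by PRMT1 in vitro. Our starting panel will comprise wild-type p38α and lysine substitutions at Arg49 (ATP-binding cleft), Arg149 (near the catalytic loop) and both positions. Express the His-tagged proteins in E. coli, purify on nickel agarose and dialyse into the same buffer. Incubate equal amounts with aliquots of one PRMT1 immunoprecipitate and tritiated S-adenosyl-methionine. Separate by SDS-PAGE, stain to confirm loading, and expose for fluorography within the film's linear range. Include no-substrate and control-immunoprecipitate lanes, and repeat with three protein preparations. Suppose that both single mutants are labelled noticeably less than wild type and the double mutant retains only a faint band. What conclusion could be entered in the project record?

Arg49 and Arg149 both contribute to labelling of p38α by PRMT1 in vitro and are likely to be its main methylation sites. The faint band in the double mutant suggests minor labelling elsewhere.

Each substitution lowers the signal, and combining them removes most of it, as expected for two acceptor residues. Matched loading, a shared enzyme preparation and linear exposure make the band intensities comparable across the panel.

Gross misfolding could mimic this pattern only if each substitution separately damaged the protein in a way that hid the true sites. That is unlikely, because lysine preserves the positive charge and much of the size of arginine, and the proteins are compared in equal amounts after identical purification. PRMT1 also readily methylates flexible, unstructured segments, so loosening the fold would tend to expose arginines and maintain or increase labelling. The assay does not require p38α to be an active kinase. Record Arg49 and Arg149 as the major in vitro sites assigned by mutagenesis.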